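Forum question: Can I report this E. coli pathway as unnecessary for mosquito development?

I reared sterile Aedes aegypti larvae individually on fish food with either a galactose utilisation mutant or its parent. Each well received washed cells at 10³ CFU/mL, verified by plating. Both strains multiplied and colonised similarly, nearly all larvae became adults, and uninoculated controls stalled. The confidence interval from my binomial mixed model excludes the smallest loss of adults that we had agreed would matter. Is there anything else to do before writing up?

Best answer: Go ahead. A match between mutant and parent can mislead when larvae receive a heavy inoculum, around 10⁸ CFU/mL, because the added cells probably bring nutrients that cover for the missing pathway. You started with washed cells at 10³ CFU/mL, so your bacteria had to build their biomass from the larval food. That concern therefore does not apply. With normal colonisation and an interval excluding a meaningful loss, the usual reading stands. Report the pathway as dispensable for adult yield at this dose on this diet, and include the interval.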